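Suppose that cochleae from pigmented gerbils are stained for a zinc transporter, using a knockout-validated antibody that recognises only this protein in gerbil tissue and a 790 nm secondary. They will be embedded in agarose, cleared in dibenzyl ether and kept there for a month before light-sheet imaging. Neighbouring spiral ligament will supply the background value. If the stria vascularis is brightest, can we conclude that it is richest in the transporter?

Antibody cross-reaction is the natural concern, but the validation addresses it.

The weaker point is that one material supplies the blank for another. A detector adds together everything at its wavelength, so whatever the blank lacks is counted as target. Bacterial spores almost devoid of dipicolinic acid can seem well supplied in an ultraviolet assay, because they release other absorbing material that a buffer blank omits.

Here the ligament cannot reveal light peculiar to the stria, which would exaggerate the transporter's abundance. In pigmented mice, one to two weeks in dibenzyl ether brings on nonspecific strial fluorescence at 647 and especially 790 nm, even when the dye is stable. Its cause is unknown, and in gerbils it is only a suspicion.

Withhold the conclusion, and follow gerbil cochleae without primary antibody from the first day of clearing through the month. A brightening stria would expose the artefact and set the storage limit. Meanwhile, clear small batches without rocking, which can tear the organ of Corti, and image each within a week.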